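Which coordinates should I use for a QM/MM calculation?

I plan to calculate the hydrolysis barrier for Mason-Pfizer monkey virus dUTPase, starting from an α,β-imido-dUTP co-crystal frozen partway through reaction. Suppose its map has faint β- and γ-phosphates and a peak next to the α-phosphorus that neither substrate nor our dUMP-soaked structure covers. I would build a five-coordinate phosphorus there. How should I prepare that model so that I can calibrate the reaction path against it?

Best answer: Settle what the crystal contains before calibrating anything, because you could be forcing the calculation to reproduce an average of two molecules. With this enzyme and analogue, soaked dUMP misses that peak. Co-crystals left to finish reacting hold dUMP in another pose, with a phosphate oxygen that lands in it.

Repeat your co-crystallization unchanged and let the crystals age for over 4 days. Collect data, and accept the structure as your product reference only if omit maps show that the β- and γ-phosphates are gone. Superpose it on the partly reacted structure. Then refine substrate at occupancy q and this product at 1 − q, taking q from the leaving group.

A pentacovalent model will fit the extra peak about as well, but the mixture better explains a leaving group that is fainter than the α-phosphate. The aged pose is itself unproven as an intermediate, so don't require your path to pass through it.

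If the mixture accounts for the map, start the calculation from its substrate component and drop the five-coordinate calibration target.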